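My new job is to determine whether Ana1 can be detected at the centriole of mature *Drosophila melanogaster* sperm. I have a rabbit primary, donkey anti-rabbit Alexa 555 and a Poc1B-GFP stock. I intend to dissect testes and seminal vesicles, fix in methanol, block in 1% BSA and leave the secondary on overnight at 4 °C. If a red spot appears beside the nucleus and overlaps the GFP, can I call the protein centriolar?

Replacing the donkey secondary with a chicken IgY or alpaca VHH anti-rabbit comes first. In mature sperm of this fly, most goat and donkey IgG conjugates label the nuclear base without any primary, whereas IgY and VHH secondaries avoid that background. The false spot partly overlaps Poc1B-GFP, so red on green could appear whether or not Ana1 is there.

I'll work in this order.

1. I'll check what the new reagent is made of. It must itself be IgY or VHH. A goat anti-chicken antibody, for instance, is still IgG. Changing to another dye or another ordinary secondary is unreliable.

2. I'll prepare mature sperm from seminal vesicles, keeping fixation, blocking and incubation the same on every slide.

3. One slide gets the new secondary alone, and another gets no antibody. A third gets the donkey conjugate alone, to show whether stains made with it are affected.

4. I'll image these with identical settings. A spot at the nuclear base that is present with a secondary and absent without antibody reveals the artifact.

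5. I'll score those controls on mature sperm only. Spermatocyte and early spermatid centrioles are tempting because they are easy to find, but they can stay unlabeled by a secondary that marks mature sperm.

6. I'll run the full Ana1 stain beside a slide with matched nonimmune rabbit IgG in place of the primary. A blank secondary-only slide tells me nothing about the primary's specificity.

7. With those controls in hand, I'll compare the Ana1 signal with Poc1B-GFP.

The clean background is known for a few IgY and VHH conjugates applied alone. How well they detect a primary here isn't established, so a dark Ana1 slide wouldn't prove absence. I'll order the VHH today and base any localization claim on that stain and its mature sperm controls.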